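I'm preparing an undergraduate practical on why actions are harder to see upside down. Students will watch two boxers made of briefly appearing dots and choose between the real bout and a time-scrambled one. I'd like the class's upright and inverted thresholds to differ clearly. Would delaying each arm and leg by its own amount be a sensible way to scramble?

No, because your class would get about the same threshold in both orientations. Moving intact limbs against each other feels like the more configural change, but with these displays it yields no detectable inversion cost, even in people who otherwise show one.

Give the shoulder, elbow and wrist different delays, and do likewise for hip, knee and ankle. Vary the spread of delays to find 75 percent correct, flipping both clips for the inverted condition. Students will vary, but on average inversion will roughly double their thresholds. Build the practical on that version.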